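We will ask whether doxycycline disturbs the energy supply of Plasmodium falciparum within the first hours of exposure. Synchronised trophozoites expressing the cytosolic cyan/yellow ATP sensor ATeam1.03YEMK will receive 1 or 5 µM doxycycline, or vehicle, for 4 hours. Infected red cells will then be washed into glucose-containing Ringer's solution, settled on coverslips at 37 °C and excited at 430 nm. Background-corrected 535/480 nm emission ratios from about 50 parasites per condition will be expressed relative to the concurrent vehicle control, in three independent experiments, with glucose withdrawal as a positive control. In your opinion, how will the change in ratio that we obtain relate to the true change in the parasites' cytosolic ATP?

Doxycycline is itself fluorescent, particularly when bound to magnesium or calcium, and its green-yellow emission could inflate the 535 nm channel. To matter, it would have to contribute several percent of the sensor's signal. However, it absorbs mainly in the near ultraviolet, is weakly excited at 430 nm and is far dimmer than a fluorescent protein. At 1 to 5 µM followed by washing, its contribution should be small even with some accumulation. Absorption across a few micrometres of cell is negligible, and direct quenching of the protein-shielded chromophores is unlikely at these doses. Treated parasites lacking the sensor would offer a simple confirmation.

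Acidification could also lower the ratio by dimming the yellow acceptor. This would require a fall of a few tenths of a pH unit, which is unlikely in glucose-fed parasites exposed briefly to a slow-acting inhibitor of apicoplast translation. It is more relevant to glucose withdrawal, where ATP and pH fall together, so that control demonstrates responsiveness without calibrating the sensor.

The ratio should therefore follow the true direction of any appreciable change in cytosolic ATP. The percentages will not be equal, because the response is saturable and the ratio remains above zero without ATP, so a fractional fall in ratio will generally understate the fall in ATP. Since these parasites make their ATP mainly by glycolysis, the likeliest result is a ratio close to vehicle at both doses, correctly indicating no substantial ATP loss at 4 hours.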